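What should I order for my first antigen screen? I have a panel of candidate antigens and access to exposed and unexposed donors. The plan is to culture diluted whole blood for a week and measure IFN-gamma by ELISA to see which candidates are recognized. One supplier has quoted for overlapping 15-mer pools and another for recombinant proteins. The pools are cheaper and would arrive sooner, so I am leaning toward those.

A day-seven IFN-gamma signal depends on antigen lasting long enough to keep proliferating T cells stimulated. Short peptides probably do not survive blood proteases for that long, so pools that perform well overnight can leave you with blank wells, even while the mitogen looks fine.

Buy the proteins. Ask for less than 20 EU/mg of endotoxin, which keeps a 5 µg/mL culture below 0.1 EU/mL. Use that dose in blood diluted 1:10 with glutamine-supplemented RPMI, and incubate for seven days at 37°C with 5% CO₂. Run medium, mitogen, a known protein antigen and a similarly produced irrelevant protein alongside. Subtract individual backgrounds, and let your unexposed donors define the cutoff.

If your budget allows only pools, change to overnight blood or ELISpot, which lean toward circulating effectors. Isolated PBMC also seem to be suitable.

This advice rests on little data, and other groups' experience is mixed. Before the big order, try one established antigen in both forms and at both durations in your two donor groups. Peptide responses that are present overnight but missing after a week suggest that the problem affects your assay.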